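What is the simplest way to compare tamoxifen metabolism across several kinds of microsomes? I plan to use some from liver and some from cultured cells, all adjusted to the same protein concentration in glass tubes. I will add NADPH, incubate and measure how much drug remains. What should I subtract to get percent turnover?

Best answer: Most people would subtract one no-NADPH tube from everything. But human liver and CHO microsomes lose tamoxifen non-metabolically in amounts tens of percentage points apart, even in glass at matched protein. A borrowed control can produce your entire apparent turnover, so don't use an unchecked one even for rough estimates.

Run every preparation with and without NADPH (an approach in use, though never formally compared with sharing). For each, take 100 × (parent without NADPH − parent with NADPH) / parent added. Keep the controls separate unless you have shown that recovery matches.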